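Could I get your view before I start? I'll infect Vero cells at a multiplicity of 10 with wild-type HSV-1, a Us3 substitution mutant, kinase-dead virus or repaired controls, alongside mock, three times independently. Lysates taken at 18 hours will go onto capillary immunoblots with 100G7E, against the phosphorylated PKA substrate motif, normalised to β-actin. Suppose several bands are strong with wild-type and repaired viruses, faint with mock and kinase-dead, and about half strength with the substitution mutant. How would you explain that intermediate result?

Let's ask what differs between these lanes besides Us3 activity. The antibody recognises a phosphorylated motif shared by Us3 and PKA substrates, so it can't tell us which kinase acted. Could we mostly be seeing host PKA? Mock alone wouldn't settle that, because infection changes host signalling and adds viral substrates. Kinase-dead virus supplies the infected comparison, though, and its bands are faint. For independent PKA activity to explain our signal, that lane would have to be strong too. Us3 could still act partly through PKA, but that signal would remain dependent on Us3, and it would need a large, separate effect of the substitution on that route to change our interpretation.

Next, what does actin cancel? It corrects for loading, but not for the amount of Us3 or its viral substrates. A multiplicity of 10 infects essentially every cell, so modest inoculum differences are unlikely to halve several bands. Host shutoff also has limited effect on the existing pool of stable actin protein, and should be similar between infected samples. A substitution could, however, halve Us3 abundance by destabilising it. Probing the same lysates for total Us3 and a viral protein such as VP5 would distinguish that from a less active enzyme or a delayed infection.

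The best explanation is that the substitution partly reduces Us3-dependent phosphorylation, most likely by impairing the kinase without abolishing its activity. Restoration in the repaired virus ties this to the substitution, and the fall across several bands suggests a general reduction in function. If Us3 and viral protein levels are comparable, we can attribute it to reduced activity of the Us3 present. We should report roughly half the substrate phosphorylation at 18 hours, which need not mean half the catalytic rate, since the bands reflect accumulated phosphorylation balanced against phosphatases.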